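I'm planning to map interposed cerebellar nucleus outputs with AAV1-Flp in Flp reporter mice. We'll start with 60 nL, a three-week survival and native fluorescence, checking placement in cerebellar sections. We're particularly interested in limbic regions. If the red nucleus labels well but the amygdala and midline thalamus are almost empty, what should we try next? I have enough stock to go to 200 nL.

That change gives a mobile label more opportunity to spread while you go on attributing it to one source. When neighbours take up a lasting marker, extra signal can look like improved sensitivity. People studying mitochondrial exchange meet this when dye leaves donor cells and colours the recipients' own mitochondria, exaggerating transfer.

For you, the escaping material would be virus, and the extra signal would be another nucleus's projections. A larger injection might deliver exactly the limbic labelling you hope for, from the wrong neurons.

AAV1-Cre placed in the cerebellar nuclei can infect parabrachial neurons even when the site looks confined, probably by tracking along the superior cerebellar peduncle. Their targets include reuniens and amygdala. The problem appears to grow with volume, and around 200 nL can give dense amygdala fibres. With Flp this is a suspicion, though the capsid and anatomy are the same.

I'd keep injections small and dorsal, bearing in mind that no safe volume is validated. Extend your sections through the entire ipsilateral parabrachial nucleus, and exclude animals with substantial infection there or strong labelling of its outputs. For your next experiment, trace retrogradely from the limbic regions and see whether interposed neurons label.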